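In Blimp-1 reporter mouse spleens about ten days after primary immunization, the standard GL7-positive germinal center gate misses a mutated, reporter-positive population. These IgD-low, CD95-positive, reporter-bright cells have little or no GL7 but carry mutation loads like those of germinal center cells. Their numbers need measuring in your material. Your best bet for recovering them is to read GL7 and reporter intensity together, which is workable, though not shown to improve yield or purity.

The likely reason they are missed is that germinal center cells lose GL7 as they become plasma cells.

Simply dropping GL7 also admits GL7-negative, reporter-dim cells, which are mostly unmutated and probably extrafollicular. Comparing these with the missed bright cells is not like-for-like, because the bright fraction includes GL7-low cells, so GL7 level could account for some of the difference in mutation.

1. Gate B220-positive, IgD-low, CD95-positive cells without restricting GL7.
2. Plot GL7 against the reporter. Set the detection threshold with wild-type germinal center cells, then split the positive range into dim and bright.
3. Collect GL7-positive dim, GL7-positive bright, and GL7-low or negative bright cells. Do not exclude cells on CD138 alone or restrict to light or dark zone gates, since both remove wanted cells.
4. Discard GL7-negative dim cells and conventional B220-intermediate, CD138-positive plasma cells, which are also mostly unmutated this early. Hold GL7-low dim cells separately, since their mutation status is uncertain.
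5. Index-sort single cells directly into 10 μl of capture buffer per well for reverse transcription and PCR. On feeders, brighter GL7-positive cells hardly ever form clones, and only about one in ten dim cells does.
6. Sequence heavy-chain variable regions, keeping in-frame sequences without premature stops and bases with quality scores of at least 30. Calculate percent mutation as 100 times germline mismatches divided by bases assessed. Use follicular B cells as background and reporter-negative germinal center cells as the mutated reference.

This pattern holds in heterozygous Prdm1-GFP knock-in spleens on day 10 after sheep red cell immunization. The standard gate remains right for studying GL7-positive germinal center cells, or when the missed population is too small to matter.

Before relying on these gates with other reporters, tissues, antigens, or later or recall responses, count each fraction and sequence a few dozen cells across retained and rejected fractions, including GL7-low dim cells. If unmutated cells contaminate the GL7-low bright fraction, first try tightening its plasma cell boundary using the recorded B220, CD95 and CD138 levels.

By default, keep GL7-positive reporter-expressing cells, add the bright cells with little or no GL7, and discard GL7-negative dim cells.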